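It is easy to read each peak from a "genus-specific" PCR of Arctic water as another Pseudo-nitzschia species. One peak, however, comes from a different diatom that the primers also match, so richness is overstated.

CD4 misleads similarly. Mouse panels treat it as absent from B cells, but many rat spleen B cells bear it and get counted as T cells. Each selector has travelled beyond its validation.

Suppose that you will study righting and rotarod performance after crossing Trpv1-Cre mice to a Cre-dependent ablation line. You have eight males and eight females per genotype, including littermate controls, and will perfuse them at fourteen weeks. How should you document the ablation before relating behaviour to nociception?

Again one criterion defines a population, so unnoticed members can distort the result.

| Selector | Intended | Also selected | Error |
|---|---|---|---|
| Primers | One genus | Another diatom | Extra species |
| CD4 | T cells | B cells | Extra T cells |
| Trpv1-Cre | Nociceptors | Some proprioceptors | Motor effects credited to nociception |

These proprioceptors express Trpv1 as embryos, supply back muscles and contact the median motor column. Since proprioceptors differ molecularly by target, normal limb muscles and lumbar counts cannot demonstrate survival. Compare these with littermates:

- Count parvalbumin neurons in T6–T9 and L3–L4 ganglia separately.
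- Count innervated spindles and tendon organs in erector spinae and one leg muscle.
- Count VGLUT1 boutons on ChAT-positive neurons in the median and lateral columns separately.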